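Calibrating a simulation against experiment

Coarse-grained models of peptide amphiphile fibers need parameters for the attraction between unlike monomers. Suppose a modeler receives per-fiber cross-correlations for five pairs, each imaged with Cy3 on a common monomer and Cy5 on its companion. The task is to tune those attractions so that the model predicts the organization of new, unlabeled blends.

Fitting these correlations directly risks building dye effects into every prediction. Light labeling distant from the hydrogen-bonding core can still shift and reshape a correlation distribution, and the error need not be equal across pairs.

Before tuning anything, request images with the opposite dye assignment. Reject the imaging order as a target if it changes, or if the two assignments differ by roughly as much as the pairs do. Their midpoint is not a dependable dye-free value.

Build the target from two label-free observations. One is the plateau circular dichroism residual near 220 nm, θmix − [xθA + (1 − x)θB], measured across mole fractions x of A at equal total concentration. Residuals beyond replicate scatter suggest mixing, although zero means little when the pure signals θA and θB are alike. The other is hydrogen/deuterium exchange in intact fibers, resolved for each monomer by mass spectrometry. Kinetics that differ in pure polymers but converge in an equimolar blend also suggest mixing.

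Require the model to reproduce only the qualitative order these observations share. Neither provides block lengths to fit.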